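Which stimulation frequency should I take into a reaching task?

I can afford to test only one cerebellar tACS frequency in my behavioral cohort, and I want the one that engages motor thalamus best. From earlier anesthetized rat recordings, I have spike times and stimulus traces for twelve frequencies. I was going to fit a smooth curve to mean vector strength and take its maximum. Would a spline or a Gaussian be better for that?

Either fit could select the wrong frequency, because vector strength tends to understate this response just where it is best. Near the most effective frequencies, thalamic neurons often fire at two points separated by half a cycle. Vector strength averages an arrow for every spike, and arrows pointing opposite ways erase each other.

Rebuild the curve before fitting anything. For each neuron and all twelve frequencies, look at the histogram of spike phases θ. Get R1 = |mean(exp(iθ))|, your present measure, and R2 = |mean(exp(2iθ))|, which makes opposite arrows agree. Treat a neuron with N spikes as responding when max(R1, R2) exceeds 4.2/√N. That is deliberately strict, but verify it on your own trains with dummy periods unrelated to the stimulus or its harmonics.

Now favor a frequency where many neurons respond strongly, and see whether your choice survives a different cutoff. Keep R1 and R2 as separate curves, because peaks must be half as wide to earn the same R2.

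Treat the winner as provisional. Tuning under anesthesia may not carry over, so confirm it with some awake recordings.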